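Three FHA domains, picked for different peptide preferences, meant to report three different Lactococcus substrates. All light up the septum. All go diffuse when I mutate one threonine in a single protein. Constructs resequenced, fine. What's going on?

Most likely all three are binding the same phosphothreonine. Peptide preferences alone don't set an FHA domain's target in cells, so one abundant, accessible or slowly dephosphorylated septal site may capture all three, especially if they are overexpressed. Contacts outside the motif may also contribute. Removing that site can leave the reporters diffuse even while your intended substrates stay phosphorylated.

The alternative is that this threonine controls the other sites. That becomes the favourite if it lies in the activation loop of the PASTA kinase, or if the mutation disrupts septal assembly. Check the mutant protein's level and localization, and look at cell shape in your imaging medium.

The quickest way to separate these is to image the reporters in strains lacking each intended site, with your key threonine intact. If the signals persist, they aren't specifically reporting those substrates. Then test each purified domain against the suspect protein, phosphorylated and unphosphorylated, since a peptide alone can miss contacts. Binding supports a shared site, whereas loss of the other substrates' phosphorylation in your mutant, by Phos-tag or mass spectrometry, points upstream. Both can be true.

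If the site is shared, lower reporter expression, but don't count on motif swaps or counterselection against that peptide to redirect them. You could screen other domains in your threonine mutant, though that is unproven. Require any signal to depend on the kinase and intended threonine, then retest in wild type. A FRET sensor with the substrate peptide built in is another option, though it reports kinase and phosphatase activity rather than the endogenous substrate. If the effect is upstream, the reporters may be fine, provided each loses signal with its own site. For now, use phosphospecific antibodies or targeted mass spectrometry for claims about individual substrates.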